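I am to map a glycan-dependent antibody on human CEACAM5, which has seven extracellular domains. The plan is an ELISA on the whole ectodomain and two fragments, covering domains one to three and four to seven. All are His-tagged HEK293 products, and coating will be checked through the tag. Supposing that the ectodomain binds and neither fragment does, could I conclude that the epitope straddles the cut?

The obvious fear is that the fragments won't stick to the plate, but the tag check covers that. My difficulty is that the conclusion would clear seven domains without testing any of them alone. It assumes that a piece displays every site found in its parts. That can fail, perhaps because where a protein is cut affects what is reachable or how its sugars mature, although the cause is unsettled.

My two fragments would be those larger pieces. If one contained the site without displaying it, I would report a junction epitope and spend months mutating the wrong region. A straddling site would be possible, but unproven.

The precedent is coronavirus spike, where an antibody can fail on the S1 subunit yet bind strongly to the N-terminal domain inside it, with both made in the same host. That rests on few antibodies, so for CEACAM5 it is only a suspicion. I will check by running all seven single domains beside the fragments and ectodomain, with control antibodies for each.

If none binds, I will map directly in the ectodomain. If one does, I have a lead. I will remove each of its N-linked sites separately, without skipping the complex-type ones, and divide each mutant's area under the titration curve by wild type's. Sites whose loss lowers that ratio then get knocked out, singly and together, in the whole ectodomain.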